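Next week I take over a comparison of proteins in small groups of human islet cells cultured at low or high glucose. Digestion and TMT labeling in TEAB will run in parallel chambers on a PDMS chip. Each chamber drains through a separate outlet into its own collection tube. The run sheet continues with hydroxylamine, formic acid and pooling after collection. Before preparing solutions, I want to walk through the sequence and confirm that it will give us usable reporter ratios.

The separate outlets are what matter here. They let every labeled sample leave the chip unmixed, so quenching can wait until the sample is in a tube.

Seeing TMT and PDMS together does make me pause. When hydroxylamine is followed by formic acid within a PDMS chip, bubbles form and the channels darken, and those bubbles can move sample around or impede flow. If I were making both additions in the chambers, I'd use Tris instead and give it about an hour before the acid. On this run sheet, though, the two reagents meet only after collection. Labeling on the chip doesn't create that combination.

My steps are as follows.

1. I'll record which glucose condition and TMT channel belong to each chamber, and mark a matching tube for every outlet.
2. I'll digest and label on the chip under the run sheet's existing conditions.
3. I'll flush each sample into its own tube. The samples have to remain apart at this point, because any TMT that is still reactive could tag peptides from another sample and blur the ratios.
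4. I'll pipette hydroxylamine directly into each tube, mix, and incubate using our normal amount and time. The hour allowed for Tris in a slowly mixing chamber has no bearing on this step.
5. I'll acidify the quenched samples with formic acid in those same tubes.
6. I'll combine them, carry out our usual cleanup and submit the pool for mass spectrometry.
7. I'll normalize the reporter intensities and compare low with high glucose using the channel map.

Nothing in that sequence brings hydroxylamine into the device, and in tubes it remains the standard quencher. The run sheet stands, and I'll make up the hydroxylamine as usual.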